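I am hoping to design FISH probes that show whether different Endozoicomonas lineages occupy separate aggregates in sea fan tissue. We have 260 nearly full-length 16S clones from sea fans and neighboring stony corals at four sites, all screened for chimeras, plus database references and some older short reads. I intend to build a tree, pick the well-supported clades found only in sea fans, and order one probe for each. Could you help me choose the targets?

Probes chosen from that tree could label one bacterium as two symbionts. Endozoicomonas genomes can carry divergent 16S copies, or paralogs, and each clone captures just one. A sea fan clade could therefore be a copy type you happened to miss in the corals, despite clean chimera checks and high bootstraps. Establish your targets this way.

1. Align clones and references of at least 1,400 bases with individual copies from complete genomes or cloned isolates. Find blocks of differences that separate copies within a strain and recur across strains.

2. Use those positions to type every sequence, including references. No identity cutoff is established. Set ambiguous sequences aside.

3. Keep the type best represented among references. You may lose around a third of the sequences, so count losses per host and analyze any other abundant type separately.

4. Realign with Hahella and Zooshikella as outgroups, using MAFFT Q-INS-i.

5. Infer maximum-likelihood and parsimony trees with 1,000 bootstraps each, and a Bayesian tree checked for convergence. Use GTR with gamma rates for the model-based methods.

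6. Calculate relative Robinson–Foulds distances. For two fully resolved trees with n tips, divide the splits found in only one by 2(n − 3). Even after filtering, about two-thirds of splits can differ.

7. Build a strict consensus and choose targets only among its clades, preferring those spanning several colonies, sites, and studies.

8. Add short reads last. Remove other types, flag reads missing the diagnostic positions, and apply a naive Bayesian classifier trained on your clades at 80% confidence.

How much mixed copies distort a tree is not well measured, so mark type and host on an unfiltered tree before ordering. A division between one strain's copies cannot represent different symbionts. Methods can also share biases, and your targets will support specificity only to broad host groups. Finer distinctions may require genomes.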